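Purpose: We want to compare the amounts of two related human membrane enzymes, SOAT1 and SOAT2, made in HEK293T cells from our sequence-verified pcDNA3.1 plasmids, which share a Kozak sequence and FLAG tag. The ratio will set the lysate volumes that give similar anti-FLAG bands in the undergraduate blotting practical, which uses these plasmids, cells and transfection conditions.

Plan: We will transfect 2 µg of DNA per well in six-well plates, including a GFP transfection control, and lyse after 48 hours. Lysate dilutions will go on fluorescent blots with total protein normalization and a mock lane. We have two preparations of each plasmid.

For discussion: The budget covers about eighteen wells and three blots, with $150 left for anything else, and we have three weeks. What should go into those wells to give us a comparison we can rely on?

Our ratio only has to predict what the students will see with the same plasmids, cells and transfection conditions. At 2 µg per well, we may be past the point where more DNA gives more protein, and two ER membrane enzymes could strain the cells to different degrees. That would matter if we were claiming that one is intrinsically better expressed. But the class will also use 2 µg, so any such effect belongs in the number we want, and a DNA titration would spend wells on conditions nobody will use. The same goes for changing the 48 hour harvest.

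Saturation on the blot would matter, because a band that no longer doubles when we double the load would give us the wrong volumes. Our lysate dilutions already cover this, as we can take the ratio where both signals are proportional to loading. The shared tag might be detected a little differently on the two proteins, but similar anti-FLAG bands are exactly what we are after. The mock lane will identify background bands.

That leaves variation between DNA preparations and between transfection days. One poor preparation could pass for weak expression, so we should use both preparations of each plasmid side by side. Separate days will tell us more about how well the ratio will hold in class than extra wells on one plate would. Sample handling could also shift it, since proteins with many membrane spans tend to aggregate when boiled. We should warm the samples gently in loading buffer and have the students do the same.

We can go ahead as planned, with one six-well plate on each of three separate days. Each plate gets two SOAT1 wells and two SOAT2 wells, one per preparation, plus one GFP well and one mock, and each gets its own blot. That uses eighteen wells and three blots within the three weeks, and the $150 can stay unspent. We can be fairly confident that the average ratio across those days will give the class similar bands.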